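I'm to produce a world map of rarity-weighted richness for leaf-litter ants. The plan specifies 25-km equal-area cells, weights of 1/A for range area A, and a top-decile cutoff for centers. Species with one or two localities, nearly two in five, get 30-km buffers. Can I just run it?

A case can score highly here simply through having little data. Whenever there's a second route to a high score, some winners will have taken it. I remember that a brain-image smoothing method can look more accurate just because it smooths less, if the test penalises smoothing.

My undeserving winners would be widespread ants caught only once. All their weight would land around that sample, and I'd label collecting sites as endemism centers.

So the weights must change. A floor near the buffer's 2,827 km² would barely help, since real ranges may be vastly larger. I'll begin with 1/(A + 60,000 km²), treating the constant as provisional, and also run 0, 5,000, 15,000, 30,000 and 120,000. I want the least damping that fades most lone specks and keeps the well-documented small centers.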